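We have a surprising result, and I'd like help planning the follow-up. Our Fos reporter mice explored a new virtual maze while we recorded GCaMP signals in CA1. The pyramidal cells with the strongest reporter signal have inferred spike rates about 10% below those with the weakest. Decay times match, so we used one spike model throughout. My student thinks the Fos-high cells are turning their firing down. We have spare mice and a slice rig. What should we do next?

Use the rig to find out whether those cells really fire less, because a lower Fos-high signal is ambiguous. In slices, an action potential produces a smaller transient in a Fos-induced CA1 pyramidal cell than in a non-induced one. Kinetics and intrinsic electrical properties are similar, so your matching decays do not justify one model. It probably undercounts Fos-high spikes, and even a tie would have suggested higher or differently patterned firing.

The supporting data are sparse and the cause is unknown, so test this with your own reporter and indicator.

1. Give the spare mice the same GCaMP by the same route, and induce Fos as before. In slices, image neighbouring induced and non-induced cells under current clamp.
2. Trigger counted spikes, from singles up to bursts. Tabulate peak ΔF/F, integrated ΔF/F and decay against count for each group.
3. Work out g as Fos-high integrated signal per spike over Fos-low integrated signal per spike.
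4. Return to the maze traces and calculate S, the Fos-high integrated ΔF/F per second over the Fos-low value. If the calibration is close to linear, S/g estimates the firing ratio. Propagate the between-animal uncertainty in both terms. If g shifts with spike count, present a range.
5. Run your spike model on the slice traces with noise added to match the maze sessions. Check what proportion of real spikes it finds in each group, as its threshold may penalise the smaller responses further.

Your student's idea depends on whether S is below g. Suppose S were 0.9. A g of 1 would mean 10% fewer spikes, a g of 0.9 would mean no difference, and a g of 0.7 would mean nearly 30% more.

Also break the maze signals down into transient rate, amplitude, duration and integral, since Fos-high cells can have longer events without having more of them. Any claim about spike number as opposed to bursting will need in vivo electrophysiology.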